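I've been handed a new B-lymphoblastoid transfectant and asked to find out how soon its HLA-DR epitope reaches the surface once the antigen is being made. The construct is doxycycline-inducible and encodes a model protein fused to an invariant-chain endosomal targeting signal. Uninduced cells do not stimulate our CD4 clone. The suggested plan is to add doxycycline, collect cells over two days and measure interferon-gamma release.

My first thought is whether switching expression on will give a misleading clock. That happens when someone wants the replenishment rate for a stable nuclear antigen. The protein has to accumulate and feeds class II slowly, adding days of delay. In that case I would treat already presenting cells with pH 3.1 citrate/phosphate for 20 minutes on ice and follow their recovery.

This protein, though, goes straight to the endosomal compartments where class II loads. It does not depend on slow delivery from a nuclear pool, so I expect presentation within about half a day. The uninduced cells also provide a blank starting point. Induction answers the question I was given.

I'll add doxycycline and collect at 0, 3, 6, 12, 24 and 48 hours, with uninduced cells alongside. I'll fix and quench each sample so that presentation stops at collection, then assay them together below saturation. After subtracting the uninduced signal, I'll report the earliest clear response as the time from induction to detectable presentation, which includes the time taken to express the protein.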